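This guidance is for choosing sampling dates and class labels when detecting antibiotic disturbance from 16S profiles of fish-tank water.

Labelling every sample after dosing begins as disturbed can overstate the signal in water. In carp tanks at about 12 °C with six water changes daily, two weeks of mixed antibiotics totalling roughly 3–13 µg/L shifts the water community. Expect treatment to explain about 40% of the variation by the end of exposure, but only about a third as much after a week of clean water, when the community is hard to distinguish from controls. At the low end of that range, the shift can take two weeks to become clear. Early and washout positives can therefore resemble negatives, which might raise a classifier's false alarms.

Fading does not prove recovery. Individual taxa, such as Sphaerotilus, can remain below baseline two weeks into washout. Skin divergence also shrinks but remains detectable for at least that long. Flushing of drugs and suspended bacteria might make water lose the signal sooner, but both communities might instead recover partly, with the remainder showing only where more samples are taken.

Before fixing labels, sample at least four treated and four control tanks at baseline, the end of exposure and one week into washout, adding mid-exposure if early detection matters. Within each date, compare treated-to-control distances with control-to-control distances, and see whether affected taxa remain depleted relative to controls. If comparing water with skin, use equal sample numbers.

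One way to measure divergence is PERMANOVA on Bray–Curtis dissimilarities at equal read depth. Permute whole tanks, noting that three per group cannot give p below 0.1. Read R² against its chance average of 1/(n−1) for two groups totalling n independent samples.

The first scheme to try labels water by its own divergence, with exposure history recorded separately. Label washout water "no detectable disturbance" if it falls within the control range, but "recovering" if excess divergence or depleted taxa remain. Treat early low-dose samples as uncertain. Set these rules using training tanks only. On held-out tanks, compare with history-based labels by counting false alarms in untreated water at equal end-of-exposure sensitivity.

Labelling by dosing history is right when the target is past exposure itself, and it matches the water's state at the end of a two-week exposure in such tanks. For ponds, recirculating or warm systems, other species, or different drugs and doses, freeze filters from extra dates and check the timing before sequencing them all.

By default, start with confirmed end-of-exposure samples as positives, and keep early and washout samples out of training until you have checked them against same-day controls.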